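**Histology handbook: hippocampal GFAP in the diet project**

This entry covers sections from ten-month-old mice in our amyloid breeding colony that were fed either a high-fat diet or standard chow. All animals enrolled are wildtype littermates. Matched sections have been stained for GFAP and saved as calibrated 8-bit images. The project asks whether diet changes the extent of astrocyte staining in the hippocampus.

1. Use ordinary total coverage, because these wildtype mice have no plaques. Additional size filtering matters in plaque-bearing tissue, where GFAP loss elsewhere may conceal focal clusters. Evidence for that is mixed, so check it directly if carriers are ever enrolled.
2. Apply one threshold throughout, so that both diets are judged alike.
3. Calculate 100 × summed positive area / summed region area per mouse and region, so that sections are not counted as separate animals.
4. Compare diets, allowing for litter and multiple comparisons, to avoid overstating differences.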